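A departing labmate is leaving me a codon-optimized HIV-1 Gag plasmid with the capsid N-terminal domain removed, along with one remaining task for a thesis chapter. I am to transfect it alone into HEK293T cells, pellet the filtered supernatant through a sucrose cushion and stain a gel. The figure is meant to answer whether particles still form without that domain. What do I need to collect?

The missing capsid N-terminal domain is what catches my eye. In this cell line, that Gag mutant yields a stainable pellet band although the cells show dense membrane patches and no recognizable particles. My gel would establish only sedimentable release. So I'll collect the cells as well, for thin-section electron microscopy beside full-length Gag, and save detergent-free pellets to image before any claim that no particles come out. If the control makes spheres and the mutant makes only patches, my legend will say that pelletable Gag is released and assembly is abnormal, however strong the band.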